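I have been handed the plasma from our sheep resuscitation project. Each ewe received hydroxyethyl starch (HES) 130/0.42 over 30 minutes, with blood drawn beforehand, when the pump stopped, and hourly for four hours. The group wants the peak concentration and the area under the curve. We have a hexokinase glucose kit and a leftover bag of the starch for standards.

Will the bag represent what was circulating? The kit sees only unsubstituted glucose, and circulating HES becomes more substituted, probably because lightly substituted material is cleared first. Most of that shift happens while the pump runs, so even my peak would read low.

I need total glucose too. I will digest plasma and bag standards in hot alkali, precipitate with ethanol, hydrolyze in acid, neutralize, and assay each hydrolysate with both hexokinase and o-toluidine. The o-toluidine concentrations will supply the peak and the whole curve.

I should anticipate values roughly 15–30% above the kit's, from pump stop through hour four. That makes the first post-infusion tube useless for aligning the assays. My agreement control will be ice-cold predose plasma, spiked from the bag and processed immediately.

The range rests on limited pig evidence, so I cannot use it to correct sheep results. To check the timing here, I will calculate substitution as 1 − unsubstituted/total glucose, testing the step from bag to first sample separately from later drift.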